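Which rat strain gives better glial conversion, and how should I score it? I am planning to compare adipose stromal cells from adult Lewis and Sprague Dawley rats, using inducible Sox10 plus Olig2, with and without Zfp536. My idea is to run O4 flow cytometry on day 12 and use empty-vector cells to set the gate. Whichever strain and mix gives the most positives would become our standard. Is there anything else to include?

Add Sox10-only wells for each strain, and score by microscopy. Sox10 by itself gives proliferating, O4-positive rat adipose cells that have not fully converted, so beating empty vector is too easy. Sox10 plus Olig2 also gives O4, despite producing only occasional branched cells with myelin-associated glycoprotein (MAG).

Keep your vector controls, leave doxycycline on, and wait three to four weeks at the very least. Colonies are easier to find at six. Count small, branched, MAG-positive cells per equally seeded well, and adopt the strain and mix that most clearly outperform their own Sox10-only wells.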